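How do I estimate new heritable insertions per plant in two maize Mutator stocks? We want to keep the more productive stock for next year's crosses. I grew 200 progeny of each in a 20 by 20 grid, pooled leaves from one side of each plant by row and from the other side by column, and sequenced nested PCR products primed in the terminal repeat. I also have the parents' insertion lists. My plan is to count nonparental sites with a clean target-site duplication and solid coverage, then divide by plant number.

That calculation would underestimate both rates, and it could misrank the stocks if their active elements amplify differently. Every junction has its own repeat variant and flank. Relative efficiency e becomes relative yield e^n after n cycles, so real insertions can differ hundreds of times in coverage, and perhaps a quarter may show only one end. A given junction behaves similarly in different pools, however, so build your numerator from row and column agreement.

1. Keep reads with the expected transposon bases after the primer and an alignment beginning near the junction.
2. Move reverse-read starts eight bases left to account for the nine-base duplication. Add the two ends together. One end is enough.
3. Allow up to four equally good alignments, take each insertion's best-supported location, and flag ties.
4. Merge positions within about three bases only if they share pools, since neighbors can be separate insertions.
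5. Multiply each count by the mean pool total divided by its pool's total. Put a low floor just above the background in unrelated pools.
6. Accept sites exceeding the floor in exactly one row and one column, even with a tenfold imbalance. Your two leaves represent separate lineages, so a somatic event should reach just one axis.
7. Set aside single-axis sites as probably somatic and ubiquitous ones as ancestral. Sites in several rows and columns are shared germinal insertions that need genotyping for assignment.
8. Remove parental sites, including those seen faintly or from one end. Divide each stock's remaining calls by 200, and report shared nonparental sites separately.

Before comparing stocks, confirm that row and column counts correlate, and measure end bias among your two-axis calls. Inspect intersections of pools rich in single-axis sites, which suggest ongoing transposition. Finally, test inheritance of a sample that includes weak and one-ended calls, because two-axis detection only implies heritability.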